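Tetramers, probes that bind a T cell's receptor, can find fewer vaccine-specific cells in a tumor than a cytokine assay does. Probably the impaired cells have too few receptors, or too weak ones, to hold the probe. Using that count as the total makes the functional fraction look too large.

What I take from this reading is that a denominator can silently omit the cells in the worst condition, if being counted depends on something that they lack.

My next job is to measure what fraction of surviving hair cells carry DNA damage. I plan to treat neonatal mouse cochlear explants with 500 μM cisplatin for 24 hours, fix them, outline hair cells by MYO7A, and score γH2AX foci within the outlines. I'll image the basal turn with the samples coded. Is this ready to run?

MYO7A is my tetramer, since it decides who enters the total. If the hardest-hit cells fade most, I'll sample only the least affected, probably underestimate the damage, and write off the rest as dead.

The T cells can't tell me how much fading to expect, but for this exposure it is known. Nearly all hair cells remain while MYO7A becomes barely detectable, probably because protein synthesis is inhibited. Staining comes back almost fully after 24 hours without drug.

So the plan needs changing. Neither T cell assay gives a true total, but I can see my cells directly. I'll add phalloidin and a nuclear dye, collect confocal stacks, and use side views to pair each bundle or cuticular plate with its nucleus. Every such cell with an intact nucleus goes into my denominator, whatever its MYO7A.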